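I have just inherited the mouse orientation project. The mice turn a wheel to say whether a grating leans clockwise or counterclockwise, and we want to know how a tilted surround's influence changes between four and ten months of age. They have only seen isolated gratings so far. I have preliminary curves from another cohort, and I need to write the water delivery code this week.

These choices will come from what a mouse sees combined with what has paid before. If water follows true tilt, counteracting the surround pays, however I handle vertical gratings. I could mistake that learning for aging.

So I'll keep isolated gratings interleaved and update a joint psychometric fit every trial, taking priors from the other cohort. Each curve's midpoint will equal a shared turning bias plus that surround's perceptual shift, zero for isolated gratings. Clockwise pays beyond the estimated shift alone, and counterclockwise otherwise. Evidence is slim, so I'll simulate learning mice first.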